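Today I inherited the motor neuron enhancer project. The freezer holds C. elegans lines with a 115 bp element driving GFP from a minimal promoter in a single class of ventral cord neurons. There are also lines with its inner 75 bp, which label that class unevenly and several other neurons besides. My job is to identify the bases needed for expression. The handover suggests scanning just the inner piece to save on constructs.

Scanning only that piece assumes that the outer 40 bp are dispensable, and all I know is that some expression survives their removal. If I replaced them instead, the spacing and junctions would differ, and I might see nothing at all. The patchy, wider pattern makes me especially unwilling to let the core stand in for the enhancer.

So the 115 bp element will be my reference, and six constructs come first: each end and both ends deleted, then each end and both ends replaced base for base. I will count target and other neurons separately. Any dark construct needs several independent lines with the transformation marker, viewed beside the reference. If the two kinds of change conflict, I will add another filler and intermediate native lengths, remembering that activity need not decline steadily with length.

After that I can reverse the core, halve it and mutate blocks to look for activation and repression. Interesting mutations must go back into the 115 bp element before I call any base necessary there.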